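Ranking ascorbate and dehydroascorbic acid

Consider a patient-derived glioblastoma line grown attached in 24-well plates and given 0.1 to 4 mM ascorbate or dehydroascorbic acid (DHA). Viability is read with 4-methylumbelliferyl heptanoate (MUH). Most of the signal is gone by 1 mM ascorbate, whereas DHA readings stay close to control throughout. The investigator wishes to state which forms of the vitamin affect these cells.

The telling detail is that DHA's apparent harmlessness rests entirely on an enzyme activity. MUH reports the total esterase activity in a well. In glioblastoma cultures given DHA, this can hold steady while protein falls by up to about half and cells are fewer. Greater activity per remaining cell might explain this, but that is untested. Ascorbate toxicity shows up by any of these measures, so confirming it would settle nothing about DHA.

The remedy is to follow MUH with the protein stain sulforhodamine B (SRB) in the same wells.

1. Seed separate plates for 24 and 48 hours, at a density that keeps untreated wells in the linear range of both assays. Include cell-free blanks.
2. Reserve parallel wells for counts, ideally imaging them repeatedly from before dosing.
3. After treatment, wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red. Incubate for up to an hour at 37 °C, then read at 355 nm excitation and 460 nm emission.
4. At once, wash twice with cold PBS. Fix in 10% trichloroacetic acid at 4 °C for 30 minutes, rinse four times with water and dry.
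5. Stain for 10–30 minutes with 0.4% SRB in 1% acetic acid, rinse in 1% acetic acid and dry again.
6. Dissolve the dye in 10 mM Tris base. Subtract absorbance at 620 nm from that at 520 nm.
7. Calculate 100 × (treated − blank) / (untreated − blank) for each assay, and report both at every dose.

When SRB and counts fall beneath a level MUH curve, conclude that DHA acts, although more weakly than ascorbate. A claim of killing also requires a dead-cell stain, since slower growth leaves fewer cells too. The evidence for this gap is narrow, and it may be absent in other cells. MUH alone becomes acceptable once it matches counts for the line, compound and doses in use.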